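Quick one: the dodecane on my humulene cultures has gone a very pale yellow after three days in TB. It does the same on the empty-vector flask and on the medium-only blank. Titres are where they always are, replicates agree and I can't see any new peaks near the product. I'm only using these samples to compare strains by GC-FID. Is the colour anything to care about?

No, you can carry on as you are. The medium-only blank turns yellow too, so the colour is not coming from your strains or the humulene. It is most likely a trace of coloured material from the TB partitioning into the dodecane over three days. With normal titres, agreeing replicates and no new peaks near the product, there is no sign that it affects your comparison, and the samples need no extra cleanup.

Keep including the blank and empty-vector samples in each batch, and change the inlet liner on your normal schedule. It would only deserve another look if a blank developed a peak overlapping humulene or your internal standard, or if the response of your standards began to drift.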